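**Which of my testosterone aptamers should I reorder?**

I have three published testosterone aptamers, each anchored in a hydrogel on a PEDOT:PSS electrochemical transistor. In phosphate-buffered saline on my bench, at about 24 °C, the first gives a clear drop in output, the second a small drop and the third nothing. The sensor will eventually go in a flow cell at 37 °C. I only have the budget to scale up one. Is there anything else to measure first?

Most people would order the first and rezero it in the warm flow cell, but your ranking may not survive the move. Testosterone is neutral, so the output falls when binding compacts the DNA layer and rises when binding extends it. An aptamer already in its binding shape gives nothing. Temperature changes that starting shape, so your best candidate could fall silent or reverse, and the third could start responding. A new zero only removes an offset.

Before ordering, titrate all three at 21, 25, 30, 35 and 37 °C in the medium you will use. Let the baseline settle, then allow about 15 minutes per increasing dose. Run triplicates and a nonbinding strand, and compare amplitudes on the same device.

Fit S = Smax·c/(K + c), keeping the sign of the output change S. Buy the sequence with a dependable dose response at 37 °C, whichever way it points, and use only that temperature's calibration.

Reversal is documented only narrowly, for cortisol aptamers, so yours may differ. If one stays flat, titration calorimetry can show whether it binds.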